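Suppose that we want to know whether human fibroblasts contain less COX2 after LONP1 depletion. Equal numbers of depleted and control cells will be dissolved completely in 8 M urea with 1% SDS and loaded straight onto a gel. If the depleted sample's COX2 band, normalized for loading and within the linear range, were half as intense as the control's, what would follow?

A band measures whatever reaches its lane. Centrifugation divides total protein T into supernatant S and pellet P, so T = S + P.

In mild detergent extracts of LONP1-depleted human cells, COX2's split depends on handling, because sonication lowers P. Judging strong insolubility from P/T therefore requires sonicating before the spin.

Here, however, everything is dissolved and loaded without fractionation. Each lane measures T, whatever physical state COX2 was in. It follows that the band ratio equals T(depleted)/T(control), or 0.5. Read the blot as usual and report half as much COX2.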